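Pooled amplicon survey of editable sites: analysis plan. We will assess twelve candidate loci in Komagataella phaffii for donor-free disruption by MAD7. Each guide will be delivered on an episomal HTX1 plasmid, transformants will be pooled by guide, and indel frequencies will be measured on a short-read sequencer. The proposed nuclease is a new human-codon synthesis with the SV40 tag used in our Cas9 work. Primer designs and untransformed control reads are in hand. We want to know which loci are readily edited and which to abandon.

A quick reading of near-background indel counts would label these loci resistant, when the editor itself could be at fault. MAD7 bearing an SV40 nuclear localization signal is usually close to inactive in K. phaffii, even though Cas9 performs well with that signal. Deeper sequencing cannot correct a weakness shared by every sample. We will therefore proceed as follows.

1. The nuclease will consist of full-length MAD7 lacking its stop codon, the host Set7 signal in frame, and a stop codon. SV40 will be removed.

2. Its coding sequence will match a human-optimized version validated with Set7, with no vendor alterations. This is as much a part of the design as the signal, because synonymous versions can change editing severalfold. If none is available, we will compare several or use the developer's E. coli-optimized gene. One fixed pair will serve all loci.

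3. Guides will use the developer's E. coli scaffold, a lesser consideration.

4. Because these preferences are established only for one locus and vector system, a GUT1 pilot will precede the survey. We will score 40–70 random colonies for poor growth on glycerol, sequence several, and compare the result with pooled reads. Weak editing will prompt review of the signal, coding sequence and guide. Low transformant yield relative to empty vector will be treated as possible toxicity.

5. Each locus will receive several guides, and every batch will include the GUT1 control. Indel frequencies will be corrected for control background and interpreted only when GUT1 edits well.

6. Since mutants may grow unevenly in pools, we will confirm the edited fraction p in individual colonies. Recovery screens will be sized using 1 − (1 − p)^n, the probability of at least one mutant among n colonies.

Negative loci will be reported as unedited by the guides tested, and retried with Cas9 where licensing and target sites allow.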